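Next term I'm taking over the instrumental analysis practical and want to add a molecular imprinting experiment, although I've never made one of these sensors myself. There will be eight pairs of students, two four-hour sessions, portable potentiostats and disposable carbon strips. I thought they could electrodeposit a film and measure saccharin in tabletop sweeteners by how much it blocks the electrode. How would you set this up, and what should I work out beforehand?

I'd make films in session one and measure in session two, using o-phenylenediamine because its growth is self-limiting. Pilot these starting conditions:

1. Each pair coats three imprinted strips and three saccharin-free controls. Use 5 mM monomer and 2 mM saccharin in pH 5.2 acetate, with 15 cycles from 0 to +0.8 V at 50 mV/s. Prepare the toxic monomer solution yourself.
2. They extract in ethanol/water until the 5 mM ferricyanide peak stabilizes. It should rise but stay clearly below a bare strip's, since binding only shows if the extracted film still hinders the probe.
3. They measure five standards (1 to 100 µM) and diluted sweetener, incubating each for ten minutes.

Beforehand, check solvent tolerance, blank drift, storage between sessions, filler interference and, above all, that imprints outperform controls. Order about 100 strips. If imprinting proves weak, make testing for it the exercise, with UV or HPLC for comparison.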